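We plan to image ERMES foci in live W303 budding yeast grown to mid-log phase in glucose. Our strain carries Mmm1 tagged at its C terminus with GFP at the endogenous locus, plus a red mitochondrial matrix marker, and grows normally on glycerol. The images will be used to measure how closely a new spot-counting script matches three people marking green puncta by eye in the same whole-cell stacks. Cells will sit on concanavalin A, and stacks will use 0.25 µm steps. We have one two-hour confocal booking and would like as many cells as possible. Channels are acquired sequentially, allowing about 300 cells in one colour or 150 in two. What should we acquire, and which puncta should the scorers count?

The quantity being measured is agreement between a script and three people looking at the same green stacks. A second colour would halve the sample, so the obvious choice is GFP alone, provided the red channel adds nothing essential to that comparison.

If that choice later proved wrong, I imagine it would be because some green spots were not mitochondrial contacts. Mmm1 is an ER membrane protein, and a poorly functioning fusion could collect away from mitochondria. Without the matrix marker, both people and script might count those spots as ERMES.

That seems a small risk here. Expression is from the endogenous locus, and normal growth on glycerol argues that the fusion is broadly functional, so I expect most distinct puncta to be genuine. More decisively, an occasional stray spot is still a valid object for testing whether software finds what people see. Letting scorers reject it using red information would introduce disagreements unrelated to green spot detection.

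Glucose reduces mitochondrial content, but I still expect a few foci per cell, giving something like a thousand across 300 cells. Steps of 0.25 µm should catch each focus in neighbouring planes. Concanavalin A holds the cells still, and although foci can move or bleach during a stack, the scorers and script will face identical images. Dim or closely spaced spots will cause disagreements, which are exactly what the comparison should measure, and a matrix image would do little to settle them.

I would spend the booking on about 300 whole-cell stacks in green only. The scorers should mark every distinguishable green punctum within each cell, once in three dimensions, with no requirement for mitochondrial overlap. As precautions, set the exposure on the first field so that dim foci are visible without saturating bright ones, and keep scorers blind to one another and to the script. I am very confident that this is the best use of the two hours for measuring counting agreement.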